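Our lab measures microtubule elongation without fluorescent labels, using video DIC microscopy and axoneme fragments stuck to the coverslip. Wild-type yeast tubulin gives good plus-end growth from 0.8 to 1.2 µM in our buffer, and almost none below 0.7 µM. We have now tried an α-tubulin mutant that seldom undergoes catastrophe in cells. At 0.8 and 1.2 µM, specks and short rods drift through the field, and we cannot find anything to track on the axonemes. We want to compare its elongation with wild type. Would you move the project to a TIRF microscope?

Keep your microscope and change the concentration first. Axonemes act as seeds, and whatever the optics, they give measurable growth only between the concentration needed for extension and the one at which assembly in solution takes over. The drifting material suggests that your mutant is above that upper limit.

Begin with a wild-type series to confirm your usual range. Then take the pure mutant down through 0.8, 0.6, 0.4, 0.3, 0.2 and 0.1 µM. This is the most valuable part of the plan, because the mutant may behave well only at concentrations where wild type does nothing.

If clean extensions appear, record plus-end rates at several concentrations in that range. Fit each protein to v = kC − b, with v the growth rate and C the total tubulin concentration. Compare rates directly at any shared concentrations. If there are none, the ratio of the slopes still estimates the ratio of apparent on-rates. You can report b/k as an apparent critical concentration, but do not choose loadings from it, since it can fall far below anything usable.

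Should the whole series fail, prepare equal-parts blends containing 0.4, 0.5 and 0.6 µM of each protein, and run them beside wild type at 0.8, 1.0 and 1.2 µM. Add a chamber with only 0.6 µM wild type, which should give no growth in your buffer. If that holds and the blends grow, the mutant must be contributing. Fit the blends in the same way, and compare slopes and rates at equal totals. The numbers belong to the blend and cannot be scaled up to pure mutant. This fallback rests on experience with just one yeast mutant, which makes your control essential.

Put the remaining protein into independent repeats. If neither route works, you could try a smaller mutant fraction, although that is untested. Pelleting a warmed reaction will help you check whether protein is going into polymer or aggregates.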